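Forcing one stage of a procedure can reduce what the whole procedure delivers. Adult lung organoids, small clusters of cultured tissue, show strong markers of gas-exchanging cells when given a kinase inhibitor and deprived of growth signals. Yet, for unknown reasons, they can become unhealthy and hard to separate into living cells. The setting that favours making something may obstruct collecting it.

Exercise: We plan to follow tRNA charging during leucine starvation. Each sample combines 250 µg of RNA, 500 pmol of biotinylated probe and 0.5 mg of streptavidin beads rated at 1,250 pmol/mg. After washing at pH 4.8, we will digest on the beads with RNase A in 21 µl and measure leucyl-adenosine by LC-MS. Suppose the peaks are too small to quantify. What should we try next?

Solution: This assay also has a stage, capture, that can be strengthened at the expense of later collection. Adding beads corresponds to pushing the organoids harder, and releasing leucyl-adenosine to freeing live cells, although no common mechanism is implied. The beads can already bind 625 pmol, so more would catch little extra. They would probably impede digestion, and a vanished peak might be read as complete loss of charging.

In this small digest, doubling an adequate bead mass can remove over half the signal. Leave it at 0.5 mg and try 500 µg of RNA, expecting a useful but less than twofold gain. Then use identical RNA and bead amounts for starved and fed samples.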